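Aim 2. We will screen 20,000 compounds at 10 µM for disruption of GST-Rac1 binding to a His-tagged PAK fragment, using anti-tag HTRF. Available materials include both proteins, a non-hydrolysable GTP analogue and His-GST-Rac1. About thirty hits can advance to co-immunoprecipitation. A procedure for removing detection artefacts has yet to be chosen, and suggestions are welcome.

Review: Your only ready-made way to get a signal without the partner has the target built into it. Filters of that sort risk removing the compounds a screen is meant to find, since their binding site is still on offer.

Rac1 ligands might suppress the His-GST-Rac1 signal, conceivably by disturbing transfer between molecules joined through GST. Support is slight and the mechanism untested, but your thirty could end up depleted of Rac1 binders.

Please state that inhibition of His-GST-Rac1 will not by itself count as an artefact, and that such hits will be held pending a tag-only control. Add His-GST to the materials, and run both controls at equal concentration with identical antibodies and buffer. Exclude compounds that inhibit His-GST near their primary potency. Where only the Rac1-containing assays respond, measure binding to GST-free Rac1 by thermophoresis before moving to co-immunoprecipitation.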